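Mild acid hydrolysis that releases lipid A from the lipopolysaccharide (LPS) of several strains can fail on another strain of the same species. The usual treatment is 1% acetic acid with SDS at 100°C for one hour. LPS from Burkholderia pseudomallei 576a resists this and takes 4% acetic acid and 4% SDS for four hours. If you apply one protocol to every strain without checking, you risk spending your material and mass spectrometry time on LPS that is still uncleaved. Be alert whenever you add a strain you have not hydrolyzed before, even if the protocol works on a serologically related one.

A possible explanation is that differences in the core polysaccharide make some LPS harder to cleave. Alternatively, the resistance could come from the preparation, for example through aggregation.

Check each new strain before committing the main sample. Heat a small portion in 1% acetic acid and 1% SDS at 100°C for one hour alongside LPS known to cleave, then compare equal treated and untreated loads by silver-stained SDS-PAGE. Cleavage removes the O-antigen ladder, or the intact band in rough LPS.

If the LPS resists, run a time course at increasing strength. Double both acetic acid and SDS to 2%, and then to 4% (w/v) if necessary. At each strength, heat at 100°C for about four hours and take hourly aliquots for the gel. This is a workable way to cleave resistant LPS, though it is not known to be better than other stronger treatments, and the separate contributions of acid, SDS and time are unknown.

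After escalating, hydrolyze an independent preparation by a second method, 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours, and compare the spectra. This treatment also releases lipid A from the resistant strain and gives a nearly identical spectrum. Agreement cannot exclude damage common to both methods, so also treat an easily cleaved strain under standard and stronger conditions. Look for losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains before calling a difference between strains biological.

The resistance is known in this one species, where several other strains release lipid A under standard conditions. Whether it extends to a whole serotype or to other species is uncertain, so check unfamiliar strains there too, and find their conditions by titration. Keep the standard treatment wherever it clears the intact LPS. Where it does not, escalate and process the main sample under the mildest conditions that do.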